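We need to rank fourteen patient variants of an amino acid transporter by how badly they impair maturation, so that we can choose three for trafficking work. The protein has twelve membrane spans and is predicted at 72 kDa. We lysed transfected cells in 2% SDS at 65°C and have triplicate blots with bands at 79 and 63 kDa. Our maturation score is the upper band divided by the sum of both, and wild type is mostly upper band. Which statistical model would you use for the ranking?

The detail that stands out is that a twelve-span protein went straight into SDS at 65°C. That can aggregate most of a transporter into a clean band about 25% above its monomer, which is roughly your spacing. Since these proteins bind SDS atypically, the 63 kDa band could already be glycosylated monomer. Your score might therefore rank aggregation in the tube, and replicates would simply reproduce the error.

Settle this with wild type and a few variants before choosing a model.

1. Split each harvest, reserving half for your current lysis.
2. Freeze-thaw the remainder with protease inhibitors and collect membranes at 100,000 g for 30 minutes at 4°C.
3. Solubilize overnight at 4°C using 1% dodecyl maltoside in buffered saline with inhibitors, then centrifuge again.
4. Mix the supernatant with reducing SDS sample buffer and let it stand overnight at room temperature.
5. Load each pair in adjacent lanes. Your ranking depends chiefly on this result. If the current lysis moves signal from 63 to 79 kDa, your numerator probably contains aggregate, and the existing scores should be set aside. If the upper band persists unchanged, it may be a true modified form.
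6. Confirm by incubating gentle extract at 37°C for 0 to 2.5 hours and looking for growth of the suspect band.
7. Next, denature gentle extract at 37°C and run Endo H, PNGase F and no-enzyme reactions. The last reveals aggregation during digestion. Do not take a shift as proof of a monomer, because aggregates can be glycosylated too.
8. Verify the full-length band with antibodies to each terminus or by mass spectrometry, alongside endogenous transporter if available.

These tests identify aggregates by behavior and leave their composition unknown. Once the bands are assigned, repeat the panel with gentle preparation. If wild type acquires Endo H resistance, score the fraction of monomer that resists Endo H but responds to PNGase F. Then compare variants with wild type, treating each independent experiment as a block.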